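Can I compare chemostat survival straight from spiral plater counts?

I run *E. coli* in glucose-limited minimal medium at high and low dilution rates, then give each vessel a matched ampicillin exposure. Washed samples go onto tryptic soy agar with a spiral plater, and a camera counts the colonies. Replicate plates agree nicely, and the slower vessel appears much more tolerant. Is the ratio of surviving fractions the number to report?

**Best answer:** Check liquid recovery first. Rich agar can miss most wall-damaged survivors from fast cultures while recovering those from slow ones, inflating your ratio however precise the plater is.

Make at least three tenfold dilution series of washed cells in drug-free reservoir medium, reaching sterile wells. Incubate until no new wells turn cloudy, allowing lag plus about 28 doublings. Read a most probable number table and divide by pretreatment counts obtained likewise. The loss is poorly characterized across strains, so plate in parallel for each vessel and trust plates only where the counts agree.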